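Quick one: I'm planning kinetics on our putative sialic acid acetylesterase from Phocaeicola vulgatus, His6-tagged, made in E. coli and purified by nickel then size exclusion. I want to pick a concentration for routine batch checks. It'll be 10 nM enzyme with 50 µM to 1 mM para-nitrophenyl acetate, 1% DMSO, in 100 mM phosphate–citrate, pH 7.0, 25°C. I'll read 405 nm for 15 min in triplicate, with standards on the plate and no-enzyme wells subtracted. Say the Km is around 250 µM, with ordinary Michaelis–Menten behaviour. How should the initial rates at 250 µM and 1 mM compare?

I'll trace the ester through to the absorbance. At 1 mM with 1% DMSO, it should stay dissolved once mixed. Some hydrolyses spontaneously or with help from phosphate, but this is slow at pH 7.0, and blanks at each substrate concentration remove it.

The enzyme then consumes substrate. If turnover were roughly 10 per second, the 250 µM wells would lose about 45 µM in 15 minutes, lowering their final rate by around 10%. A faster enzyme would bend the traces more, so I'd fit the early linear portion.

The released para-nitrophenol splits between yellow phenolate and the nearly colourless acid, with only about 40% ionised. That fraction cancels in the ratio unless the pH shifts, and 100 mM buffer easily absorbs the acid produced. Standards in the same buffer correct the absolute rates.

So I expect half of Vmax at 250 µM and 80% at 1 mM, making the 1 mM rate about 1.6 times higher. For routine batch checks I'd choose 1 mM, where small substrate errors and depletion matter less.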